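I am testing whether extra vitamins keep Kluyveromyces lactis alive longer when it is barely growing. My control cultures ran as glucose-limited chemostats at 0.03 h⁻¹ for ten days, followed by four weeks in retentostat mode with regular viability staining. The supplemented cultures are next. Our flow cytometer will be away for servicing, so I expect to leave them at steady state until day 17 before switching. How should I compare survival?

Postpone inoculation by a week and switch on day ten, as you did for the controls. Multiplying dilution rate by hours gives 7.2 volume changes for them and about 12.2 under your new plan. Steady readings do not show that those cultures would cope equally with scarcer glucose, and neither does the small number of extra generations. If waiting reduces survival, it could conceal a benefit of the vitamins.

Fix the earliest and latest acceptable switch times now, and confirm steady state before switching. Stain on the same days after the switch as before, and measure total biomass too, since dead cells stay behind the filter. Estimate each vessel's death rate as the increase in dead biomass per hour divided by viable biomass, then compare treatments with vessels as replicates.

This precaution comes from limited evidence in recombinant Komagataella phaffii, where a longer slow chemostat can lower viability and raise maintenance. The effect in your yeast is unknown. If the wait is unavoidable, add replicated 17-day controls and compare treatments within that duration.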